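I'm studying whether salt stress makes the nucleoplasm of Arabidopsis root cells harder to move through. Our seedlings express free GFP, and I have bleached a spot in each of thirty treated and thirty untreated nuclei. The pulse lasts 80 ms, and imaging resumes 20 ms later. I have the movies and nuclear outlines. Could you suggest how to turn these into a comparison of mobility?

Slow molecules stay in the beam and bleach deeply, so even a few percent can lower a fitted diffusion coefficient, D, while most GFP moves normally. Reports conflict on whether free GFP has such a pool, so test your roots.

Simulate diffusion inside each outline, including your 80 ms pulse and 20 ms gap. Fit one component to each treatment first, then average the residuals across nuclei and inspect the earliest frames. Add a slow pool only where it removes a reproducible mismatch. If it does, ask separately whether salt changes the fast D or the slow fraction.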